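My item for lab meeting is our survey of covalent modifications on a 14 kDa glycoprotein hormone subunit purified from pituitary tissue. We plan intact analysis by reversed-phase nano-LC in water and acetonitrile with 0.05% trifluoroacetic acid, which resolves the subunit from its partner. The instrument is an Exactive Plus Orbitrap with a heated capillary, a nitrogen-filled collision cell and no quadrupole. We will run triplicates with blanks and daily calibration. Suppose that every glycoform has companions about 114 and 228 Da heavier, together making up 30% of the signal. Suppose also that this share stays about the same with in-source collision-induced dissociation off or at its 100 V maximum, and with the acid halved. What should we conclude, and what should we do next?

A repeating step of 114 Da could be a diglycine remnant at 114.043 Da, glutarylation at 114.032 Da or adducted trifluoroacetic acid at 113.993 Da. Diglycine normally appears after tryptic digestion of a ubiquitinated protein, which you have not done. Glutarylation is possible, but would be surprising at this level on a secreted hormone. A similar ladder on every glycoform, in a solvent containing an acid of that mass, suggests adduction. Blanks cannot exclude it because they contain no protein to carry the acid.

The question is whether your two negative tests outweigh that suspicion. Halving the acid should reduce adducts if its supply is limiting. However, 0.025% is still about 3 mM, a huge excess over the protein, and the droplets change composition as they evaporate. An unchanged share is therefore weak evidence.

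The voltage test looks stronger, because in-source activation readily strips solvent and loose adducts from small ions. It works only if collisions deposit enough energy before the ion cools. A 14 kDa ion spreads that energy over thousands of vibrations, and trifluoroacetate can pair tightly with basic sites. The 100 V maximum is an instrument limit, and nothing you describe shows that it suffices to break such a pair in this source.

You have a second place to heat the ions, namely the nitrogen-filled collision cell. Having no quadrupole matters little, since chromatography already separates the subunits and you can activate everything in the peak. Trifluoroacetic acid should leave as a neutral molecule, whereas an amide-linked modification should outlast the fragile glycans. Sialic acid loss could complicate the spectra, so the useful range lies below extensive glycan cleavage.

I think these are probably trifluoroacetic acid adducts, and you should not report them as covalent. Next, step up the collision cell energy in all-ion mode and look for the companions collapsing into their parent glycoforms. Confirm with one run of the collected subunit exchanged into formic acid on a clean flow path. Only companions surviving both treatments would justify peptide mapping.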